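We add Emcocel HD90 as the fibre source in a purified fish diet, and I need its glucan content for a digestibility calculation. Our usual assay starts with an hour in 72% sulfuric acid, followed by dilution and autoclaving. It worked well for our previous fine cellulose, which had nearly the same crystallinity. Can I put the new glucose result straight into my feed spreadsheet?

It may well be too low. Coarse, agglomerated grades such as HD90 can survive that hour partly undissolved, despite their ordinary crystallinity. Ball-mill and dry yours, then swell it for four hours at room temperature before diluting and autoclaving. Expect more glucose without appreciable loss of xylose or mannose. The evidence behind this timing is limited, so confirm it against one-hour tubes, using your old cellulose as a control. Total the anhydro sugars against dry sample weight without normalising, and state the shortfall, which may still be several percent.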